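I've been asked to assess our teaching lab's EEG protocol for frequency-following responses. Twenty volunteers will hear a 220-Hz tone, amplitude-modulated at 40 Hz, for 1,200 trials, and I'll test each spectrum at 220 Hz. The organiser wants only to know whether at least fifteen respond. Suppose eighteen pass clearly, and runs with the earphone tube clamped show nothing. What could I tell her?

My rule accepts just one of several signs of a response. Rules like that overlook real cases lacking the chosen sign, so the tally runs low. It happens with toxin-silenced neurons identified by a fluorescent marker, since some are silenced without visibly glowing.

Here I could miss healthy listeners who respond detectably only at a sideband, 180 or 260 Hz. That would matter if I were estimating prevalence or labelling individuals. But missed responders could only raise the true count to nineteen or twenty, and eighteen already exceeds fifteen. I'll keep the 220-Hz test and, given that result, tell her that at least eighteen respond and her requirement is met.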